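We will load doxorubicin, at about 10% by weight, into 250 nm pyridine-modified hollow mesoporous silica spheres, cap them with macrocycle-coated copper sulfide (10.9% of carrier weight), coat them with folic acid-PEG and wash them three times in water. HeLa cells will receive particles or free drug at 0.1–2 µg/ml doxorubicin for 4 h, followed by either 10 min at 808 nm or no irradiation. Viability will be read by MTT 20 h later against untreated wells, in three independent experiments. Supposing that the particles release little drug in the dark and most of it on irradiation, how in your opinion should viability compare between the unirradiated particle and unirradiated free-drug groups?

The comparison depends on how much doxorubicin reaches the nucleus. Free drug enters HeLa cells readily during a 4 h exposure and stays bound to DNA after the medium is changed, so it should reduce the MTT signal progressively across this range. Folate may promote particle uptake, but drug held behind closed caps cannot reach its target, and the three washes should remove most loosely adsorbed drug.

Toxicity from the carrier could narrow or reverse that difference, so its dose is worth estimating. At 10% loading, 0.1–2 µg/ml doxorubicin corresponds to roughly 1–20 µg/ml of particles, containing at most about 2 µg/ml copper sulfide. PEG-coated silica generally needs considerably higher concentrations to harm cells, copper sulfide is very poorly soluble, and the exposure is short. Without irradiation there is also no photothermal heating. The carrier is therefore unlikely to kill enough cells to affect the ranking.

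At the lowest doses, both groups may be close to the untreated wells and indistinguishable with three experiments. The gap should open as the dose rises, with free drug causing a substantial fall at 1–2 µg/ml, perhaps to very roughly half of control, while slight leakage from the particles produces only a modest decline.

Viability should thus be higher with unirradiated particles than with unirradiated free doxorubicin at the same nominal dose, most clearly at the top of the range.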